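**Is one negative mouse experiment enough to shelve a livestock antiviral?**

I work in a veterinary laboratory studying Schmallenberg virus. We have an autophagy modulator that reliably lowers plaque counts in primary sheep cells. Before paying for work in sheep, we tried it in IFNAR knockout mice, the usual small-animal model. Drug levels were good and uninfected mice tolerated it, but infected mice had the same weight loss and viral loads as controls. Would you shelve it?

First test the compound in bone marrow macrophages from your knockout line and from wild-type mice, side by side. Your sheep cells can respond to type I interferon, whereas your mice cannot. A drug aimed at autophagy may still rely on that response, in which case the model could erase its benefit at any exposure.

1. Keep culture and infection conditions identical, include vehicle controls, and stay below cytotoxic concentrations. Read out both plaque titers and viral RNA.

2. For each genotype, work out log10(vehicle titer / treated titer). A value of 1 means a tenfold reduction. Comparing treated titers alone would confuse drug activity with the knockout's greater susceptibility. Fit log titer against genotype, treatment and their interaction, and check that untreated wild-type cultures sit well above the detection limit.

3. Let the pattern guide you. If the drug works only in wild-type cells, do not shelve it yet. If it works in both, your negative result is more convincing. If it works in neither, the effect may be particular to the cell type or species you started with.

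4. Follow up a genotype difference with an IFNAR-blocking antibody in wild-type cells, or with background-matched knockouts. Unmatched strains differ in more than one receptor.

5. Pursue efficacy where interferon functions, for instance in additional relevant primary ruminant cells. Protection against another virus in normal mice would show that the regimen can work in an animal, but would not prove anything about Schmallenberg disease.

6. Counteract the autophagy change and see whether inhibition disappears. Run the counteracting agent alone too, since any protection it provides could conceal a reversal.

Support for this explanation is limited and does not prove that your compound needs interferon, which is why steps 1 and 4 matter. It would also never excuse real toxicity or significantly worsened disease. Even with activity confined to wild-type cells, the compound remains unresolved in animals and has earned only more testing.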